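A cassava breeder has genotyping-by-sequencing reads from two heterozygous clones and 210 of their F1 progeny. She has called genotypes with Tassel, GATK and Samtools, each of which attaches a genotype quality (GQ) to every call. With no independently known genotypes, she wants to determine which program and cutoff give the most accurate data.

Each parent transmits one allele. Among n called plants, define Ho = heterozygotes/n and MAF = minor allele copies/(2n). The expected pairs are (0, 0) for AA×AA, (0.5, 0.25) for AA×Aa, (0.5, 0.5) for Aa×Aa and (1, 0.5) for AA×aa.

Most sequenced positions are AA×AA, where one false heterozygote creates a SNP. Overcalling therefore accumulates there, even at high GQ, outside any comparison of shared, segregating markers.

It follows that she must classify each entire output. After removing unrelated or poor samples, repeats, fixed alternative sites and sites under 80% called after GQ filtering, she draws boundaries between the expectations.

- Below Ho 0.2, every minor-allele carrier is an error.
- Above 0.8, homozygous progeny and heterozygous parents are errors.
- Between these, errors are minor-allele homozygotes and inconsistent parents when MAF ≤0.37, and homozygous parents otherwise.

Because GQ scales differ, she varies the cutoff and compares monomorphic and middle-class errors separately at equal numbers of middle-class calls. She judges AA×aa errors against that class's calls. False heterozygotes among middle-class progeny remain undetectable.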